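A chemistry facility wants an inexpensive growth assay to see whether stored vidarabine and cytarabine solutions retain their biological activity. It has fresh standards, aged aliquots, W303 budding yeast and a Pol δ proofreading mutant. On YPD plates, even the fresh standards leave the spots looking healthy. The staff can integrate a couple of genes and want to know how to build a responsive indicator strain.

Work backwards from the signal. Growth slows when an analogue disturbs DNA synthesis, which requires this chain:

External nucleoside → internal nucleoside → monophosphate → triphosphate → incorporation.

An equilibrative transporter such as hENT1 speeds the first arrow, but accomplishes little if the nucleoside then sits unphosphorylated. For these drugs on suitable medium, the second arrow is the main restriction. Yeast's own adenosine kinase gives no useful sensitivity, and human deoxycytidine kinase (DCK) handles vidarabine relatively poorly. Thus hENT1 plus DCK could make good vidarabine appear inactive, although the size of that shortfall is unknown. The two genes are better spent on activation.

1. Integrate human adenosine kinase (ADK) for vidarabine and human DCK for cytarabine at LEU2 in both strains. Give ADK the TEF1 promoter and CYC1 terminator, and DCK the ADH1 promoter and terminator.
2. Replace YPD with defined medium lacking thiamine, adenine, uracil and leucine, where native uptake is enough. Repair ade2 and ura3 separately. Omitting thiamine may derepress transporters, though that explanation is an inference.
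3. Titrate fresh standards, beginning near 10–20 μM, against both engineered strains and a kinase-free control. Spot threefold cell dilutions and watch them for five days. Choose doses that inhibit the mutant and spare its parent.
4. Blot for both enzymes, since unequal amounts would change the response. Include gemcitabine, which should inhibit the two engineered strains about equally.
5. Run aged and fresh solutions side by side across the responsive range. Estimate retained activity as the fresh concentration divided by the nominal aged concentration giving the same inhibition.

The pair is known to suffice in W303, but each enzyme's assignment rests on substrate preference. Check the assay's resolution with deliberately diluted standards, and add hENT1 if responses stay weak despite confirmed expression. Other media or analogues need their own validation.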